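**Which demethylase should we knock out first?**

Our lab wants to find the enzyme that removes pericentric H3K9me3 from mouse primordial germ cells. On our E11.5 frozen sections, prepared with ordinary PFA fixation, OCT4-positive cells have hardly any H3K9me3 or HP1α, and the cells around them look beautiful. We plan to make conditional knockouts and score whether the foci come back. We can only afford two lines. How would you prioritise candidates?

**Best answer**

Hold off on the mice, because there may be no wholesale removal to explain. Ordinary fixation can make E11.5 germ cells look negative for H3K9me3 when it is only somewhat reduced. Those beautiful neighbours are unaffected by the problem, so they cannot rule it out. Your knockout readout would inherit the same weakness.

**First, fix wild-type sections again on the slide, for 30 minutes at 37 °C.** It sounds backwards if you suspect masking, but extra fixation preserves the signal. Don't count on antigen retrieval instead.

Start with embryos of 44–47 somites, fixed for three hours in ice-cold 4% PFA. Stay with frozen sections, since H3K9me3 behaves poorly in paraffin. Thaw them, wash off the medium with PBS, do the warm post-fix (4% PFA is a reasonable choice), and rinse in PBS. Run a ten-minute, room-temperature post-fix alongside. That is insufficient, so the pair shows whether fixation drives your result.

Without heat retrieval, block for half an hour at room temperature in PBS containing 2% BSA and 5% donkey serum. Incubate with anti-H3K9me3 and anti-OCT4 overnight at 4 °C, then add secondaries and DAPI.

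Next, make drying-down spreads, which are more consistent. Give fresh, pooled gonadal regions six minutes in a trypsin-like enzyme at 37 °C and wash with 5% serum in PBS. Let the cells dry slowly on slides coated with 1% PFA and 0.15% Triton X-100 at pH 9.2, and stain them.

Use one set of acquisition settings to compare the cell types, measuring mean intensity per nucleus and within above-background regions matching dense DAPI. Germ cell pericentromeres are less clustered, so small foci prove little.

Don't let HP1α decide the matter. Post-fixing only partly restores it, and spreading can extract it. The section evidence is also thin, which is another reason to run both preparations. Pursue an eraser only if both show that H3K9me3 is gone.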